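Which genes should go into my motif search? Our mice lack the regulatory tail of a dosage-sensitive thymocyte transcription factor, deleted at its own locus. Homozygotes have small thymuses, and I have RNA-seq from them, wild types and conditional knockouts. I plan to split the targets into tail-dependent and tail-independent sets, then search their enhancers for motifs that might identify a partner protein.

Your only tail mutants are homozygotes whose protein level is unknown. Such deletions can double or triple abundance, so tail-dependent genes could look independent, small thymuses notwithstanding. Evidence for this comes from a single factor, so test yours.

Breed deletion-over-null mice immediately. Run intracellular flow on matched thymocyte stages, detecting an epitope outside the tail. Subtract the knockout's geometric mean from every genotype's, then divide each mutant value by the wild-type value. Build your gene sets from the mutant closest to one, using null heterozygotes to flag effects of reduced dosage.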